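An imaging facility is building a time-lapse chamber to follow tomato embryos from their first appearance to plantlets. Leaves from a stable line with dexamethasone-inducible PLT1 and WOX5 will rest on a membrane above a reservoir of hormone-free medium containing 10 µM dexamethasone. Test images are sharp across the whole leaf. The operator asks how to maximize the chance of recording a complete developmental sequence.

A complete recording requires an embryo that matures. A dosed reservoir exposes the whole leaf, as inducing agar does, so expect many globular structures whose development ends there. Filming more of them cannot supply the later stages.

Hence, leave dexamethasone out of the reservoir. Load an alginate bead at 10 µM and rest it on top of the leaf. Fewer embryos should arise, but these can become plants when removed at the cotyledonary stage and grown without inducer. Conversion rates are unknown, so confirm rooting before committing the microscope.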